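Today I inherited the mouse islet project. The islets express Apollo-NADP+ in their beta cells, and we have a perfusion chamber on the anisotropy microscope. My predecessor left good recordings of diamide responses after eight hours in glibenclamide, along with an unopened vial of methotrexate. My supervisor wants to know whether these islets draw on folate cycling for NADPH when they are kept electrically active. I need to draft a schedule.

Putting both drugs in together would be easiest, but I could get a false negative. Stress appears to expand the NADP+ pool and recruit folate cycling to reduce it. Hours of methotrexate may also inhibit NAD kinase, so the extra NADP+ I hope to catch would never form. Shortening everything could remove the adaptation itself. I need long stress and brief inhibition.

These settings come from zebrafish, so I'll re-establish doses and timing in an islet pilot, which will also help me choose sample sizes.

1. I'll give 20 µM glibenclamide for eight hours, adding 50 µM methotrexate or vehicle for only the last hour. Staggered starts will preserve both intervals.
2. I'll include eight-hour methotrexate co-treatment, unstressed islets with and without methotrexate, and final-hour 200 µM UK5099 as a positive control for slowed recovery.
3. I'll record five minutes of baseline, five in 10 mM diamide and ten of washout, first confirming that oxidation levels off and unstressed islets recover within about five minutes.
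4. I'll fit each phase separately with a free plateau. With r as anisotropy, plateau shift is r(20 min) − r(5 min). Half-time is the time to half of each islet's own recovery. Forcing a return to baseline would make incomplete recovery look slow.
5. I'll compare absolute baselines, check that the diamide drop has similar depth and speed across groups, and confirm that an unresponsive sensor variant stays flat.

If islets behave like fish, late methotrexate will lower the plateau in stressed cells with little change in half-time, while continuous methotrexate will show no deficit. I mustn't judge by half-time alone, since pyruvate cycling remains a major source.

The evidence is pharmacological, and the kinase explanation is inferred. I'll try LY345899 as a second folate inhibitor and measure NADP pools before asserting a mechanism.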